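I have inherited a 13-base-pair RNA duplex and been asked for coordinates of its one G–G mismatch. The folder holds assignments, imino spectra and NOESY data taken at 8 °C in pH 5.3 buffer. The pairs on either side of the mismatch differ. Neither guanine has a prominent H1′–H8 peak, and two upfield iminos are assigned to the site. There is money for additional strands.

My first impulse is to call both bases anti, since syn should give about ten times the NOE. But that assumes they stay put. If they trade syn and anti roles at a slow to intermediate rate, broadening can erase the very peak I am relying on. Counting iminos will not help either. Carbonyl-bonded ones fall upfield, and an exposed one can survive in this buffer.

First, I will draw an exchanging Hoogsteen pair, with the anti imino donating to the syn O6, the anti amino donating to the syn N7, and the syn imino free.

Second, I will search for broad aromatic and NOESY peaks and extra iminos from the neighbors. Nothing broadened becomes a distance. My unequal flanks may favor one orientation, so I cannot assume equal populations.

Third comes the step worth the money. I will order a strand with N1-methylguanosine replacing one mismatched guanine. It cannot donate an imino bond but fits in the syn position, so the swapping should stop. My fallback is 8-bromoguanosine, which favors syn.

Fourth, I will record an aromatic carbon–proton correlation spectrum. I am looking for a C8 roughly 4 ppm downfield of the helical anti ones, backed by an H1′–H8 NOE nearly as strong as cytosine H5–H6. An ordinary C1′ shift would not rule out syn in RNA.

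Fifth, I will overlay the modified and original imino spectra. The syn imino should drop out while everything else barely shifts. If changes spread along the helix, I may have created a new state.

Sixth, I will calculate the two orientations independently, allowing trans α and γ torsions and a C3′-endo sugar at the syn residue. I will not borrow the short C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

Experience with this trapping is limited to a few short, mildly acidic duplexes, so my model remains provisional until these checks agree.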